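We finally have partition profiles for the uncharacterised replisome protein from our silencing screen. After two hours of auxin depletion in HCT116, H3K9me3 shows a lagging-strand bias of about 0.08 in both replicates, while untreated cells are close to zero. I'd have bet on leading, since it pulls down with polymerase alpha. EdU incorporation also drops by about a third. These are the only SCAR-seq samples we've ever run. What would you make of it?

My first suspicion is that the sign is flipped somewhere in your library prep or analysis. A leading bias is what you'd expect from losing a histone recycling partner of polymerase alpha, and nothing you've run tests the orientation. Both replicates would invert together, and untreated cells would sit near zero either way.

Look up your adapters first. With IDT xGen UDI-UMI adapters, expect read 1 to be the complement of the nascent strand, which swaps leading and lagging. Multiply partition by −1, giving (reverse − forward)/(reverse + forward), unless your pipeline already swaps strands. This inversion isn't firmly established and needn't apply to other UMI adapters, so confirm it with the control below.

You can check the analysis today. Just to the right of a strong initiation zone, the nascent leading strand has the forward reference sequence, so a true lagging bias means excess reverse-strand nascent fragments there. Count these directly from the BAM files over a few hundred zones, allowing for the adapters. Confirm which mate defines the strand and that you amplified the bead-bound EdU strand, since the alkaline eluate gives the opposite answer. Check the formulas too, as partition is usually forward minus reverse, while OK-seq directionality is reverse minus forward.

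The next possibility is skewed DNA synthesis or recovery, given the drop in EdU. Run the EdU-purified input from each condition through the same pipeline, sequencing it if you haven't. If the depleted input shows a similar bias, only what remains after subtracting it can be attributed to histones. Try 30 to 60 minutes of auxin, if a blot shows that is enough, and use flow cytometry to distinguish fewer S-phase cells from slower synthesis.

If the orientation holds and the input is flat, I'd take the result seriously. A bias of 0.08 is a 54:46 split, modest but credible, and a pulldown doesn't establish which strand a protein serves. H3K9me3 can also favour the leading strand at LINE-1 elements, so examine those separately.

For the next run, include inputs, H4K20me2 for parental histones and H4K20me0 for new ones. Opposite biases would suggest a general recycling defect, whereas a shift in H3K9me3 alone would point to something specific to heterochromatin. Above all, borrow MCM2-2A cells, even mouse ones, and use the same adapters and pipeline, because their known leading bias for parental histones tests the sign from bench to plot.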